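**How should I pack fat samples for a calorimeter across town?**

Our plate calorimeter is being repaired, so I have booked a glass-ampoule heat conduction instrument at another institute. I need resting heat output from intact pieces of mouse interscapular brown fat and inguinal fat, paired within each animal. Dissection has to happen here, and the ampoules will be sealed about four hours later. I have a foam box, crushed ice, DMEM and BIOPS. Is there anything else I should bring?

**Best answer:** Bring a portable incubator. Put the pieces straight into 37 °C high-glucose DMEM with stabilized glutamine, HEPES and 1% BSA, and load within six hours. Both depots then retain roughly their fresh output.

Ice changes the tissue, whichever calorimeter reads it. Even in BIOPS, brown fat can lose half its resting heat, and brief rewarming won't restore it. Stimulated output survives, so an agonist test would falsely reassure you.

Evidence for warm holding is limited, so once your instrument returns, compare basal heat per gram in held and freshly cut pieces.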